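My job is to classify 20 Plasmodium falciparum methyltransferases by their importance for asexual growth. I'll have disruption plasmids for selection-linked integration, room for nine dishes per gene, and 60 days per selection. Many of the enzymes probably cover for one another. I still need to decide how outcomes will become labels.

Verified mutants are easy, but could I assign the rare label just because something didn't work? Mistakes made on a large common class can swamp a small real one. I remember that genotyping programs can fill a plant family's invariant DNA with false variants, probably by disregarding base qualities.

My common class is dispensable genes. Suppose that nineteen are, and that about a sixth never integrate, admittedly a shaky figure. I'd announce four essential enzymes and be wrong about three.

So no integrants will mean "undetermined", however many dishes agree. I'll look for verified knockouts first, then excise the remaining genes with DiCre, check by PCR, and track about four cycles against mock-treated cultures. Only confirmed inactivation that stops proliferation earns "essential", and anything untested stays out of that total.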